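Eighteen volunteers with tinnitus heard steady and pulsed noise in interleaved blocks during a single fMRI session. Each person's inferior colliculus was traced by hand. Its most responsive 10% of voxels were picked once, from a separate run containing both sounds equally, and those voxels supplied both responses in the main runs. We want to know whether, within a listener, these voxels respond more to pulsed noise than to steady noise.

Start with how an amplitude arises. For a voxel set V and sound c,

A(c, V) = 100 × mean coefficient for c in V / mean baseline signal in V.

When V holds only a few voxels, moving the outline can replace much of the set and change A. Write the measurement as the nucleus's response plus a sampling term, b. Comparing patients with controls then gives

observed difference = true difference + mean b in patients − mean b in controls.

Nothing forces the last two terms to cancel. That is why a group comparison calls for both hand-drawn and template outlines, varied separately from voxel selection. Choosing new voxels for each sound would raise a related problem.

Here, however, each listener supplies both values from one independently chosen V, and the question concerns those very voxels. Thus

d = A(pulsed, V) − A(steady, V)

compares identical tissue, with no second group for the outline to treat differently. The ordinary paired analysis is right. Compute d for all 18 listeners and report its mean with the 95% interval, mean ± 2.11 × SD / √18.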